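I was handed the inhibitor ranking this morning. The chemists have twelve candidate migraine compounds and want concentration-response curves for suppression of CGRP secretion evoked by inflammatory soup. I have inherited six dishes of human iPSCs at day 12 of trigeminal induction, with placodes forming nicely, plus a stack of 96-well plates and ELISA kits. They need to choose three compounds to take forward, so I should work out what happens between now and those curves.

My habit would be to pick the placodes so that every well holds clean neurons. That would leave me almost nothing to inhibit. The flat cells around the placodes seem to provide a signal that keeps them peptidergic, and once separated, the neurons turn up RUNX1 and lose CGRP. I would be fitting curves to background. The ranking therefore depends most on my carrying the whole dish forward.

Around day 15, I will coat the plates with Matrigel, lift everything with Accutase, and ease it into single cells while watching the digestion under the microscope. The suspension goes into medium with N2, B27 without vitamin A, 20 ng/mL BDNF, 0.2 mM ascorbic acid and 2 µM forskolin. I will keep both Matrigel and forskolin, since I cannot say which protects against apoptosis.

I need 200,000 cells/cm², counting every cell type. At 0.32 cm² per well, that makes 64,000. Scaling to small wells is an extrapolation, so I will also try a density on either side and compare overgrowth and evoked release. I won't tidy the wells with antimitotics or sorting unless I have tested the consequences.

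From day 55, I can qualify the batch. Co-staining should show CGRP in about nine of ten neurons, although the wells will remain mixed. Earlier staining would tell me little, because both fates start out positive. About half the neurons should respond to 10 µM capsaicin.

For the ELISA, I will divide release after 24 hours of soup by vehicle release, looking for roughly three- to fivefold. Four hours of 80 mM KCl is my positive control, and 10 µM sumatriptan, present an hour before and throughout stimulation, should suppress the response. Forskolin drives secretion too, so it stays constant everywhere.

The method has had little replication. Our line must pass these checks before I spend any compound on it.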